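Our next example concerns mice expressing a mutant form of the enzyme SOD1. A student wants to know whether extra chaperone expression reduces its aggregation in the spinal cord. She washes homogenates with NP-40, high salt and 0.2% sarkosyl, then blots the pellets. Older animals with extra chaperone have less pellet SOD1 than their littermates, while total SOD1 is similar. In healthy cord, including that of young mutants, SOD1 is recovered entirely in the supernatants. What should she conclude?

Before you interpret any pellet, ask whether the healthy protein would be in it. For a protein that normally binds F-actin, it probably would. Actin withstands washes like these, so a weaker band might reflect lost functional binding even as aggregates become more common. You would then need a harsher fraction that demonstrably loses actin and keeps a known aggregate.

Now look at where her enzyme goes in healthy cord. All of it stays in solution. There is no normal insoluble pool whose loss could explain the drop, and she can read her assay in the usual way.

Here is how she finishes. First, she takes equal amounts of the same cord region from age-matched animals, codes the tubes, and processes both groups together in the cold. She saves some of each homogenate before spinning.

Second, she gives every sample her existing washes, with identical volumes and spins, and dissolves each final pellet in a fixed volume of 8 M urea with 1% SDS.

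Third, she blots homogenates and pellets within the linear range of detection. Healthy cord serves as her negative control, and cord known to contain SOD1 aggregates serves as her positive control.

Fourth, she corrects for how much of each fraction she loaded and divides pellet SOD1 by total SOD1. That gives one value per mouse, and she compares those values between groups, reporting the difference and its uncertainty.

Should she wash harder anyway, to be safe? There is no call for it. Harsh extraction removes some real aggregates, and she would pay that price with no functional background to get rid of. If the decrease is consistent across animals, she should conclude that mice with extra chaperone carry less detergent-insoluble, aggregated SOD1.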